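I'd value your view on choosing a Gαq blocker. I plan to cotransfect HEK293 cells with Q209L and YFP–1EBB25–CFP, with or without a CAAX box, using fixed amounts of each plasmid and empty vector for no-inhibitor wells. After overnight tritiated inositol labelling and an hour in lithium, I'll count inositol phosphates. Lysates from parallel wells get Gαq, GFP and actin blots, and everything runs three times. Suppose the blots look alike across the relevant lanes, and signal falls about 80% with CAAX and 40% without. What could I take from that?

I'd take it that both constructs inhibit Q209L signalling and that the CAAX version is the better blocker in these cells, so that is the one I'd choose.

My first thought with any cotransfection is whether the protein amounts have shifted. A second expression plasmid can pull down Gαq expression, which would look like inhibition, and a lipid anchor could change how much inhibitor accumulates. For that to explain your result, though, Gαq would have to drop substantially in the inhibitor wells, or the CAAX construct would have to be considerably more abundant. How much? You have 20% of the signal left with CAAX and 60% without, a threefold difference. If signal roughly tracks Gαq, you'd need about a fivefold loss of Gαq to account for the CAAX result. On simple binding assumptions, getting from 40% to 80% inhibition by dose alone would take roughly six times as much inhibitor. Unsaturated blots can miss a difference of 20 or 30%, but they would show changes that large. Your Gαq and GFP lanes match, with actin confirming the loading, and both inhibitors carry the same tags for the antibody to detect. So I'm content that protein amount isn't the explanation.

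The direction makes sense, too. Gαq and its substrate-bound phospholipase Cβ work at the membrane. Prenylation of the CAAX box concentrates the binder there, so the same total amount competes more effectively, without any need for a change in intrinsic affinity. The soluble version still reaches Gαq from the cytosol, which fits its partial effect.

Assuming the three runs agree, I'd report about 80% versus 40% inhibition at comparable expression, and go ahead with YFP–1EBB25–CFP–CAAX.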